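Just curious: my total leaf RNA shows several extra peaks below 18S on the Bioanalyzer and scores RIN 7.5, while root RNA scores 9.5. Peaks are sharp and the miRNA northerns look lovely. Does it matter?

No, your RNA sounds fine. Those extra peaks are chloroplast ribosomal RNAs, mainly 16S and the fragments into which 23S is naturally cleaved. The RIN algorithm was trained largely on mammalian RNA and reads signal in that region as degradation, so intact leaf RNA commonly scores around 7 to 8. Roots have far less plastid rRNA, which is why they score higher.

Judge the leaf samples by the trace itself. Sharp 25S and 18S peaks with a low, flat baseline between the peaks mean good RNA. Real degradation shows as a shrinking 25S peak and a broad smear towards the small sizes. Your northerns are reassuring too, although miRNAs can survive in samples where longer RNAs have suffered. Select the Plant RNA assay if your software offers it, and compare scores only within a tissue.

If you send these for sequencing, tell the facility that they are from green tissue so that they aren't rejected on a RIN cutoff of 8, and use a plant depletion kit that covers chloroplast rRNA if you aren't selecting poly(A) RNA. When comparing leaf with root on northerns, remember that chloroplast rRNA makes up a sizeable share of the leaf total, so a U6 probe is a useful check on loading. There is no need to extract again.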